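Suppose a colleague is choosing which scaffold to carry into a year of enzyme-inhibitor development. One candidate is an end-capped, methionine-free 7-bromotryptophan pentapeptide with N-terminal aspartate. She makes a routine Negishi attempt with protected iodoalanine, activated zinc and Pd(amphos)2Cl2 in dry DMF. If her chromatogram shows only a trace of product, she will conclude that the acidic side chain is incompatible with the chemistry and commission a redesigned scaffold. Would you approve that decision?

I would not approve a redesign on that evidence. Capped 7-bromo pentapeptides dissolve poorly in neat DMF and often give little product there. In anhydrous DMSO they dissolve and couple, including the one that begins with aspartate. A trace of product in DMF therefore does not convict the side chain, and DMSO's ability to coordinate metals is no reason to avoid it.

Her reagents can stay. She should degas the peptide in anhydrous DMSO with argon for 30 minutes. Meanwhile, she should hold freshly redried zinc (4.4 equivalents), catalyst (10 mol%) and solid iodide (4.0 equivalents) under argon for 10 minutes. After adding DMSO and then the peptide, she should purge for 5 minutes, seal, and stir hard at 40 °C for 24–48 hours.

She can expect product to approach half of the peptide material. Roughly a quarter will be debrominated, so her supply estimates must use the product peak and not the disappearance of bromide. My recommendation is to keep the aspartate scaffold and make the first batch in neat anhydrous DMSO.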